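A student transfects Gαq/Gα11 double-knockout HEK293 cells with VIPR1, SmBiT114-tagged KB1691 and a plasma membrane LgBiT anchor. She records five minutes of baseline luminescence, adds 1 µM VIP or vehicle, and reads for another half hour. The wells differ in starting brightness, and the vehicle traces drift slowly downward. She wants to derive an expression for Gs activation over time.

Normalize each well to baseline and subtract vehicle, as usual. Luminescence is approximately L = L₀ × d × (1 + S + Q), where L₀ is mean baseline, d is shared drift, and S and Q are the Gs-dependent and Gq/11-dependent increases. Q inflates KB1691 responses when VIPR1 activates both families, which would call for the inhibitor YM-254890. These cells lack Gαq and Gα11, so Q = 0 and no inhibitor is needed. Vehicle wells give L/L₀ = d. Therefore, mean(L/L₀, VIP) − mean(L/L₀, vehicle) = d × S, her Gs response scaled by the shared drift.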